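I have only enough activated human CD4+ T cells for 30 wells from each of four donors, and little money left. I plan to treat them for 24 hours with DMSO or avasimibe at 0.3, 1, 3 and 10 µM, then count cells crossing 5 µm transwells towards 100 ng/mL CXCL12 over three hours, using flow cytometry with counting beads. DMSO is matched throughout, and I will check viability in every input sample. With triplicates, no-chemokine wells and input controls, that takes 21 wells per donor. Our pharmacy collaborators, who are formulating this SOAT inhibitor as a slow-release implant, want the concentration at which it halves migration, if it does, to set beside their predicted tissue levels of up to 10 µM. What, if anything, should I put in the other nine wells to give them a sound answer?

Your doses already reach the highest level the pharmacists predict, so going to 30 µM would buy little. If migration has not halved by 10 µM, that is a useful answer, and higher doses invite toxicity and precipitation. Intermediate doses would help only modestly, because your threefold spacing already brackets any crossing, and differences among four donors will probably limit precision more than well numbers do. Solvent effects and cell death are covered too.

What worries me more is whether a micromolar in your dish means the same as a micromolar in their tissue. Avasimibe is very lipophilic, so I would expect most of it to be bound to protein, with the free portion driving its effect. Assuming you culture in 10% serum, you have roughly 40 µM albumin, already more than your top dose. Tissue fluid has perhaps 200 to 300 µM. The same total concentration could therefore give five to eight times less free drug there, and the gap could be wider if your medium has little protein. A halving at 3 µM in your plate might then need 15 µM or more around the implant, which would reverse their conclusion. I am fairly sure of the direction of that shift, but much less sure of its size, so it is worth measuring.

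Losing drug during the assay could also matter. If you put 100 µL of treated cells over 600 µL of untreated medium, it can be diluted up to sevenfold, and three hours may allow some recovery. An implant would provide continuous exposure.

So use the nine wells for DMSO, 3 µM and 10 µM in triplicate, with albumin raised to about 20 g/L during both treatment and migration. Culture-grade BSA is a cheap, reasonable approximation. Compare these wells with their own DMSO control, since albumin may itself change migration, and take input counts from the viability aliquots. Throughout the experiment, keep each drug concentration the same in both chambers.

Then give your collaborators the halving concentration for each donor, or say that it was not reached, together with how much inhibition survives the extra albumin. Ask whether their 10 µM means free or total drug, because the high-albumin result is the closer comparison if it means total.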